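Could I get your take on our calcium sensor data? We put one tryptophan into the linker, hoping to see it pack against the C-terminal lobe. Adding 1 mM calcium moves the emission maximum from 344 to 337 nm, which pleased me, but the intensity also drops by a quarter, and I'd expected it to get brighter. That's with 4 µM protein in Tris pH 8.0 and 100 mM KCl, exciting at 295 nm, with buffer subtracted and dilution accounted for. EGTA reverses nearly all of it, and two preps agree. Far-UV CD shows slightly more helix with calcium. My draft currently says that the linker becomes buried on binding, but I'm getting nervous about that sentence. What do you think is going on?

Your tryptophan probably does pack against something. The blue shift suggests a less polar environment, while brightness depends on nearby quenchers, so burial can dim it. I'd consider three explanations:

1. Most likely, it becomes partly buried beside a quencher, such as histidine, cysteine or a backbone carbonyl.
2. The linker forms a helix, changing its environment without docking.
3. Calcium suppresses tyrosinate emission. Some protein tyrosines ionise at pH 8, absorbing at 295 nm and emitting near 345 nm, so losing that signal could give both changes.

First check that the tryptophan-free parent barely emits under identical conditions, with and without calcium. Then compare your sensor's acrylamide quenching in both states, ideally dividing the slopes by lifetimes, since a shorter lifetime mimics protection. To test docking, mutate the predicted contact on the lobe and see whether the shift disappears while calcium still binds.

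For now, write: "Calcium reversibly shifts the emission from 344 to 337 nm and reduces intensity by 25%, consistent with partial burial of the linker tryptophan."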